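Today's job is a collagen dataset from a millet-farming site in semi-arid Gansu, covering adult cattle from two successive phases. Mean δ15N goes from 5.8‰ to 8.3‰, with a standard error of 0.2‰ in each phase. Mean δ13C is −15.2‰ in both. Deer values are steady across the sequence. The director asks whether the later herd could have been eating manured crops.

A hasty deduction for wild C4 forage would wrongly erase most of this rise. I do think of that correction in dry northern China, where wild C4 herbs can exceed C3 herbs in δ15N by around 2.3‰, or 1–5‰ according to species. But it matters when one group eats more C4 than the other, since the amount to subtract is the offset times the difference in C4 fraction.

These herds have the same δ13C, so their estimated C4 fractions match and the product is zero. The evidence for the offset is uneven, and I would check it in local wild plants if intake differed. Here no choice of value changes the answer.

I'll compare the means as usual. The increase is 2.5‰ with a standard error near 0.3‰, and the steady deer argue against a climatic shift. I'll tell the director that manured fodder is a reasonable candidate, with dung-enriched pasture and physiological effects as the usual alternatives. Then I'll request charred millet from both phases to see whether the crop's δ15N rose too.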